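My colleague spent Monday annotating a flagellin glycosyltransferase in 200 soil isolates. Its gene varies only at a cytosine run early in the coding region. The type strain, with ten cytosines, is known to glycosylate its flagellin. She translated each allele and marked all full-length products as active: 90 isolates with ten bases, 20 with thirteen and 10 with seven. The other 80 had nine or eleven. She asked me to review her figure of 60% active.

Runs like this gain and lose bases through slippage during replication. A net change of three preserves the frame but adds or removes an amino acid, and even one extra copy of a repeated residue can inactivate an enzyme. Her translations therefore cannot establish that the seven-base and thirteen-base alleles work.

I recommended separate columns for frame and function. The 90 reference matches are ON, the 80 early frameshifts are OFF, and the remaining 30 are unresolved. The active fraction runs from ON/total to (ON + unresolved)/total, so she should report 45% to 60%. Calling those 30 OFF would also be premature, since the evidence for such sensitivity rests on a single transferase.

She can close the gap by examining flagellin by mass spectrometry in several independent isolates of each untested length, with active and frameshifted controls. She should resequence the run in those cultures and verify that they make flagellin before believing a negative. A length becomes ON if the sugar is consistently present and OFF if it is consistently undetectable. Mixed results call for checking other pathway genes.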